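# Whole gut segments favor a wood-feeding beetle's midgut, but luminal contents favor its hindgut

To compare wood digestion across gut regions, it is natural to homogenize whole segments. In adult *Odontotaenius disjunctus* fed decaying oak, this ranks the midgut first for cellulase and xylanase. Luminal contents reverse the ranking: the combined hindgut has roughly twice the midgut's activity.

The wall fraction, meaning the tissue and whatever clings to it, gives whole midguts their lead. Leaving it out removes about four-fifths of midgut activity, with no comparable hindgut loss. These enzymes may act at the epithelium without reaching wood inside the peritrophic membrane, but that isn't established, and gentle collection could instead leave behind enzymes that do reach wood.

Compare regions by their luminal contents, and start there in similar insects.

1. Weigh two beetles per replicate. Separate the midgut, anterior hindgut and posterior hindgut.
2. Slit each pair of segments lengthwise in 100 µL of HEPES buffer at the region's pH (midgut 8.4, anterior hindgut 7.2, posterior hindgut 6.8), opening the midgut's peritrophic membrane.
3. Collect the contents, including wood particles, which carry about half the anterior hindgut's luminal activity. Keep the walls to assay separately.
4. Sonicate, centrifuge at 20,000 × g for 10 minutes at 4°C, and keep the supernatant.
5. Wash the pellet three times with 100 µL of protease inhibitor solution. Extract it in 100 µL of CelLytic B for 10 minutes on ice, then centrifuge briefly.
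6. Incubate 30 µL of each extract with 200 µL of 2% microcrystalline cellulose or 0.025% corn xylan at the region's pH for 1 hour at 37°C, and measure reducing sugars. Sum both extracts' activities per gram of beetle, then sum the hindgut compartments.

The combined hindgut's xylanase lead is clear, and its anterior compartment alone leads modestly. Its cellulase lead is less certain and appears only after summing both compartments. These assays measure enzyme capacity, so don't infer lignin breakdown or actual digestion, which also depends on retention time.

Don't assume the same split in other species, life stages or diets. In the termite *Nasutitermes walkeri*, most midgut cellulase appears to be luminal.

To check your insect, assay each region's contents and wall separately, confirming that they roughly sum to intact segments from other animals. Whole segments still rank regions adequately when luminal shares are similar across regions.

Unless you have confirmed similar shares, rank regions by their luminal contents and report wall activity separately.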